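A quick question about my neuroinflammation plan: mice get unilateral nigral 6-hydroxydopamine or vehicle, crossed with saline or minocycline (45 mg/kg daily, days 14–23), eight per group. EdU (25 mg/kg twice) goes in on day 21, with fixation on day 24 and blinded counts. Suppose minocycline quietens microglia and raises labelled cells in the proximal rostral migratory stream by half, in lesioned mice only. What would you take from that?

I'd take it that minocycline increases newly generated cells in the proximal stream after a lesion, supporting the idea that inflammation restrains them. Could the drug just be acting on proliferation or migration regardless of inflammation? If so, I'd expect a shift in your unlesioned minocycline mice too, since they get the same dose and EdU schedule. They show none, so a general side effect is a poor explanation for a 50% rise. Quieter microglia in the responding group fit your interpretation as well. I'd test the lesion-by-treatment interaction and report more three-day-old EdU-labelled cells, accompanying reduced microglial activation, since that count combines their production, survival and transit.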